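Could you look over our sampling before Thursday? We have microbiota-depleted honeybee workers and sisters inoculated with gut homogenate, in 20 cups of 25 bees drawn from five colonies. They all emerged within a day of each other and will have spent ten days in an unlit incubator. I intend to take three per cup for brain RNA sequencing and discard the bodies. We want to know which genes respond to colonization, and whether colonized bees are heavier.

Please keep the bodies, because they should decide which brains you sequence. Despite their shared age and the darkness, some caged workers turn forager-like by day 8 while others stay nurse-like. A cup may have none or more than half. That difference can be associated with about tenfold more brain genes than colonization, and forager-like bees are lighter, so an unlucky draw would distort both your answers.

On Thursday, take perhaps ten bees per cup at random. From the five hives, catch returning pollen foragers and nurses with pollen-filled guts as references. Record body and gut weights. While removing each brain, grade the hypopharyngeal glands blind, with 1 for degenerated and 5 for fully developed. Hold the brains at −80°C, along with each gutted thorax and abdomen, neither washed nor ground.

Next, soak each carcass in hexane for ten minutes, reduce the extract to about 100 µL, and analyze it by gas chromatography–mass spectrometry, spreading treatments evenly over runs. Exclude failed extractions, non-hydrocarbons, peaks that never reach 0.1%, and peaks present in fewer than half the samples in both treatments. Express the rest as fractions of total hydrocarbon area.

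Cluster these profiles with Euclidean distances and Ward's criterion, and let the hive bees identify the clusters. Keep an intermediate class if one appears. The classes should separate in a Bray–Curtis ordination, with forager-like bees averaging lower weights and smaller glands.

Before ordering libraries, count states by cup and treatment. Using all sampled cup bees, fit a binomial mixed model of state against treatment, with cup nested in colony as random effects. Commit now to balancing states across treatments, or taking only the commoner state if the other is rare. If colonization changes state, however, matching would erase part of its effect, so draw randomly and present results with and without adjustment.

Finally, fit expression ~ treatment + state + batch with the same random effects, and analyze weight likewise. Use a hypergeometric test to see whether colonization genes overlap state genes beyond chance. The payoff from matching is inferred rather than demonstrated, so also check how much your estimates move when state is omitted.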